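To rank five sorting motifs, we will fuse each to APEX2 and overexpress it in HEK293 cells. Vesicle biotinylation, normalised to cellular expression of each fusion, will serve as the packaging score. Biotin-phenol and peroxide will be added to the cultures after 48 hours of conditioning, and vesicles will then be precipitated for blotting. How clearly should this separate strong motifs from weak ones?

Review: Uneven expression could distort a ranking, but the normalisation provides for it. What troubles me is that the score depends on enzyme activity in particles dispersed through the whole culture volume. Under those circumstances the product can be undetectable although the enzyme is present, an effect tentatively attributed to dilution. I expect all five vesicle lanes to sit near background while the cells label well, so an excellent motif could be rejected along with the poor ones.

The vesicles need to be pelleted first and labelled separately. For each construct, remove and clear equal volumes of medium, concentrate about tenfold, and precipitate with polymer. Treat the intact pellets with 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, then quench and lyse. Avoid dislodging them, since losses would mimic weak sorting. The smear isn't established as a quantitative measure, so check the ranking against a fusion blot of those same pellets, and include a no-peroxide pellet for each.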